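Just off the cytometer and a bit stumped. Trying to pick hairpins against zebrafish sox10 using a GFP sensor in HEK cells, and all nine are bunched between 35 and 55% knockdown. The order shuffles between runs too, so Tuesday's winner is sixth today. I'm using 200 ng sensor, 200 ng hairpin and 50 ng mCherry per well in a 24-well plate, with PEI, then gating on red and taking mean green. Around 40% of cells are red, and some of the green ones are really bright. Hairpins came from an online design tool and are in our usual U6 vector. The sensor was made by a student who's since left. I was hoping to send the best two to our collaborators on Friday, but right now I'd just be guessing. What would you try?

My best bet is that you're swamping the hairpins with sensor. Those very bright cells are hard to silence and dominate the mean, which would both compress the knockdown and shuffle the ranking.

Start by reanalysing the files you have. Gate on live singlets, take a middle band of mCherry, and compare median GFP with the non-targeting control. Don't gate on green, as that discards the best-silenced cells. Check that GFP is on scale and compensated out of the red channel. If the same hairpins lead in each run, you may already have your two.

Next, I'd transfect 20 ng sensor, 400 ng hairpin and 50 ng mCherry per well, in triplicate, with a second set at 50 ng sensor. Premix the DNA before adding PEI, use a sensor and mCherry master mix, and read at 48 hours, or 72 if time allows. Your 40% transfection is workable. Include a non-targeting hairpin and, if you can borrow one, a proven GFP hairpin in the same vector.

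The inherited sensor is my second suspect, so send it for whole-plasmid sequencing today. Check that all nine sites are present, in the sense orientation and within the GFP transcript. Check the insert length too, as a whole cDNA of 1.5 kb or more can make good hairpins look middling, especially at sites far from GFP. Testing the hairpins against plain GFP will also show whether your 35–55% is just nonspecific suppression.

If the GFP hairpin gives 80–90% and yours stay middling on a long insert, retest before rejecting any. Clone native fragments of about 400 to 650 bp separately, directly after the GFP stop codon, and test each hairpin on its matching sensor against that sensor's own controls. If they stay middling on a short, correct sensor, the designs are probably weak and I'd order more. If the GFP hairpin also struggles, look at the vector and DNA preps.

If there's no clear winner by Friday, send three or four labelled as provisional, or wait a week (longer if you reclone). Should your collaborators plan to use them in fish, warn them that shRNAs are often unreliable in zebrafish, even when they work in HEK cells. CRISPR F0 knockouts are a good fallback, with pigment loss as an easy sox10 readout.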